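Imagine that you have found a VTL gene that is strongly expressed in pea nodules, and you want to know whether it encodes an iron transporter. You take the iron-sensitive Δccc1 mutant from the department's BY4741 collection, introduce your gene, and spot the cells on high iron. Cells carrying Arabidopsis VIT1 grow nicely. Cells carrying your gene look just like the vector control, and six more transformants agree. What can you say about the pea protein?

You can say very little so far, because the yeast itself may have decided the answer. The same plant VTL can partly rescue Δccc1 in DY150, which derives from W303, and do nothing visible in BY4741. Your six extra transformants are all BY4741, so they would all miss it. Nor does VIT1 settle matters, since a weaker activity can stay hidden where VIT1 shows up.

So request DY150 Δccc1 and its parent, and next time begin with them. Put the pea gene, VIT1 and empty vector separately into the mutant, and empty vector into the parent. Spot fivefold dilutions on selective galactose plates with and without 5 mM ferrous sulfate. Once the controls behave, ask whether your gene beats the empty-vector mutant. It need not match wild type.

Nobody knows why the backgrounds differ, and the evidence is slim, so include your old transformants and see for yourselves. Only if DY150 is also negative should you turn to lower iron, protein levels and localisation. For today, your notebook should call the BY4741 result inconclusive.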